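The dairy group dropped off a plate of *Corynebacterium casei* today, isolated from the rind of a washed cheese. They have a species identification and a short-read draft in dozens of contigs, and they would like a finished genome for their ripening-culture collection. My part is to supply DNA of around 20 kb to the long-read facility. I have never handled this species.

I should pilot Zymolyase with mixed detergents, beside an otherwise identical tube lacking the enzyme. In the related *C. glutamicum*, this combination can free DNA near 20 kb, whereas physical disruption can leave only 2–8 kb and detergents alone may free none. Corynebacteria lack yeast β-1,3-glucan, but commercial Zymolyase carries protease too, so I won't substitute purified glucanase. That explanation is unproven, and I can't assume the method transfers to a cheese isolate.

For each tube, I'll spin down 25 ml of saturated culture at 4,000 × g for 5 minutes. The cells go into 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% SDS, 2% Triton X-100, 2% Tween-80 and 1 mg/ml RNase A. Only the test tube receives 30 units of Zymolyase 100T. Both spend 30 minutes at 50°C before 3 hours at 37°C.

After phenol:chloroform:isoamyl alcohol extraction by inversion and isopropanol precipitation, I'll compare fluorometric yields and pulsed-field profiles. More long DNA in the enzyme tube would justify adopting it.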